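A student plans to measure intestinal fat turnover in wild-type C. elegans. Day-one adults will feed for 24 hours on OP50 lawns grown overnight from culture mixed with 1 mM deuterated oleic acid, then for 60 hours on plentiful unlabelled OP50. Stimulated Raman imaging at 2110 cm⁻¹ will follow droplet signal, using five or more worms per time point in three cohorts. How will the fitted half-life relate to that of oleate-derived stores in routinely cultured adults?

Carbon–deuterium bonds vibrate near 2110 cm⁻¹, where worms have almost no signal of their own. Labelled oleate enters triglyceride through the normal pathways, so fading during the chase reports those chains leaving droplets, through both breakdown and export in yolk.

Could the supplement disturb the stores being traced? It would have to change turnover well into the chase. However, the 1 mM describes only the small culture volume seeded, oleate is already a normal worm fatty acid, and all 60 hours of decay occur on ordinary food. Any modest extra storage should have little effect on fractional loss.

The fitted half-life should therefore approximate that in routinely cultured adults of the same age.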